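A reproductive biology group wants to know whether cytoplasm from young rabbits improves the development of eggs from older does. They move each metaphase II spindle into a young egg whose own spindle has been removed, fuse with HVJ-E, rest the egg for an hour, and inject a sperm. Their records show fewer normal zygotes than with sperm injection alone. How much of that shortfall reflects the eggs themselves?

Start from what produces a normal zygote: an egg stays arrested until a sperm activates it. Aspiration and fusion can also activate eggs, even with HVJ-E, probably by admitting calcium. An hour's rest then lets meiosis advance without sperm.

Suppose a fraction a is lost this way, and the remainder fertilize at the control rate C. The observed rate is roughly F = C × (1 − a), so a handling loss can pass for poor egg quality.

To shrink a, deliver the sperm before the disturbance. Inject the intact recipient away from its spindle, and immediately give it 5–10 minutes in 2.5 µM cytochalasin B. Exchange the spindles, fuse promptly with HVJ-E, and wash well. Calculate F as zygotes with two pronuclei and a second polar body divided by reconstructed eggs. If timing caused the loss, F should approach C.

These conditions come from mice, where laboratories report mixed results, and they may not suit rabbits. Run both orders together at equal times after ovulation induction, with injection-only controls, before interpreting the shortfall.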